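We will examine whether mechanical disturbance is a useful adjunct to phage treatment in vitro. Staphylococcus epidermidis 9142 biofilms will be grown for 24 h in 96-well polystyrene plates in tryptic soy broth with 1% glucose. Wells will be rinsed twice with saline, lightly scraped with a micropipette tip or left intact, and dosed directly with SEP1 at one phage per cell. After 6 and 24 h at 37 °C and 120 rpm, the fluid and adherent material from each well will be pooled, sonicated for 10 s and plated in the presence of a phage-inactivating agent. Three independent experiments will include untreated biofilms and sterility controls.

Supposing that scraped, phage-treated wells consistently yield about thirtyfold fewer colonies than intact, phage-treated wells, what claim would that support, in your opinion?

If this result misled you despite clean controls, the likeliest culprit would be scraping lowering the count by itself, which intact, untreated biofilms could not reveal. However, you rinse before scraping, dose directly and then pool fluid with adherent material, so dislodged cells stay in the sample. The tip would have to remove or kill about 97% of the population to explain a thirtyfold drop, which is implausible for light scraping of staphylococci. Scraped, phage-free wells would put a number on that small loss.

Unequal recovery is another candidate, since 10 s of sonication may leave clumps that each give one colony. But prior scraping should, if anything, improve recovery and dispersal, raising counts and working against your result. Killing after sampling is also a poor explanation, because both arms are sonicated alike and plated with phage inactivator.

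The result would therefore support the claim that mechanical disturbance is a useful adjunct to SEP1 against these 24 h strain 9142 biofilms in vitro, leaving about 1.5 log fewer culturable cells than phage alone at the times you see the difference. Better phage access is a plausible explanation, although the counts would not distinguish it from released cells becoming physiologically more susceptible.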